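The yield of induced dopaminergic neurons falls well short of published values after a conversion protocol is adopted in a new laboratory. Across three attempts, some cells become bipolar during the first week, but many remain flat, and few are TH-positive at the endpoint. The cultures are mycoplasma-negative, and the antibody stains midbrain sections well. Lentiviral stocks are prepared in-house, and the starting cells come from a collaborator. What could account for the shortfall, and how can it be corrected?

The likeliest cause is too little functional virus, so that few cells receive every factor. Persistently flat cells fit this, and the losses multiply: four vectors each reaching 60% of cells deliver the full set to only about 13%. Titrate each stock by integrated-copy qPCR or transgene staining, since p24 overestimates infectivity, then test MOIs of 2, 5 and 10 per vector. Use concentrated, single-use aliquots, verify the plasmids and, for inducible systems, confirm rtTA and fresh doxycycline.

Next come the starting cells. Late-passage, senescent or overgrown cultures convert poorly, and donors differ. Request an early-passage vial of a proven line and match the published seeding density. Degraded supplements or poor coating are less likely, unless neurons appear and then die or detach.

To separate these causes, cross local and proven virus with local and proven cells on one plate. Stain for the factors three days after induction, and for MAP2 and TH at three to four weeks. Sparse factor expression implicates delivery, whereas good expression in flat cells implicates the cells or medium. Plentiful neurons without TH suggest a weak dopaminergic vector or an early endpoint.

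If delivery is good and yield remains low, add REST knockdown, particularly for adult fibroblasts, or use a polycistronic vector. Check the published denominator too, since TH per neuron can greatly exceed TH per cell.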